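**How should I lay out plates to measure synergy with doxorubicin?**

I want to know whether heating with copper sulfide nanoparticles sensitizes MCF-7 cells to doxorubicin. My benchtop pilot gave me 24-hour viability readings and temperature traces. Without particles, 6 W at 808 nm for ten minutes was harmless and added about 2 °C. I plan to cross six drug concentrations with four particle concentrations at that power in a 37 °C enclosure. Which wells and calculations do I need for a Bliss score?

**Best answer:** Reset the power before building that matrix. Cells starting at 37 °C may tolerate only a third to a fifth of what they survived on the bench, so expect 6 W to cause losses without particles. Your score would then mix laser injury with the particle effect. Calculating thermal dose at 39 °C won't protect you, possibly because the cell layer gets hotter than the medium you measured.

In the enclosure, expose particle-free cells to 0, 0.6, 1.2, 1.8, 2.4 and 3 W with your final plate, volume and timing. At 24 hours, divide blank-corrected signal by that of unirradiated wells enclosed equally long. Count cells as well as staining for death, since wells can thin out without visibly dead cells. Pick a power below the first decline that keeps 90% viability across three experiments. The expected drop has little data behind it, so trust your own curve.

Then use nontoxic particle concentrations, washing off unbound material. Include untreated, laser-only, particle-only and combined wells, each with and without drug. Your Bliss excess is (drug survival × photothermal survival) − observed combination survival, all as fractions.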